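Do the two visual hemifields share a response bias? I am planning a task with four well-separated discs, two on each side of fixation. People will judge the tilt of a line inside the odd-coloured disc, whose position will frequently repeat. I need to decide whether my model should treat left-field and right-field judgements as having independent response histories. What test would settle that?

Most people would test whether the last response still helps after the target crosses sides. Here that benefit virtually vanishes after any move, so it cannot establish independence. Older responses do help elsewhere, as would be expected if position memories lose precision over time.

Calculate switch-minus-repeat benefits for lag 1 and pooled lags 2 to 8, separating within-field from between-field moves. Then fit fading starting biases to the whole sequence, comparing distance-graded, complete and no transfer by AIC. Use the graded rule, which fits such searches best, as your baseline for testing a hemifield boundary.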